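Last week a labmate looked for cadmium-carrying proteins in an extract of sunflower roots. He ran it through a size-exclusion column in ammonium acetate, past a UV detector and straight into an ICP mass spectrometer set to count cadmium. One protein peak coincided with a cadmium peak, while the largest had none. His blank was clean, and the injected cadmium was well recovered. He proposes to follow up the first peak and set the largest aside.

Align the UV and cadmium traces, correcting for the travel time between detectors, and then collect the region where they coincide in a repeat run. Provided the overlap holds, his choice is right.

A large protein peak with no accompanying signal would deserve suspicion if binding were being read through release of the dye TPPS from its cadmium complex. Proteins can bind that dye and displace its 414 nm band toward the red, and 0.1% SDS is added to the reagent to prevent the resulting false negatives. His eluate goes directly to an instrument that measures the element itself. There is no dye to mask, so SDS would solve nothing and might disturb the complexes he wants to keep.

With a clean blank and good recovery, he can report that the largest peak carried no detectable cadmium under these conditions. That describes the metal it held on elution, and leaves open whether it could bind more if offered some. Since several species can elute together, he should purify the cadmium-containing fraction further before naming the carrier.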